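What does an antibody actually count? On dying T cells, one antibody scarcely detects the protease ADAM10, although the enzyme grows more active. A newly exposed membrane lipid probably draws the recognized region down out of reach.

In fixed cells, an antibody to a precursor protein can miss vesicles that a general antibody stains, even when no processed form is detectable. A partner or fold may conceal its site. Both cases suggest that antibodies count available epitopes, which may be far fewer than those present.

Consider a worked case.

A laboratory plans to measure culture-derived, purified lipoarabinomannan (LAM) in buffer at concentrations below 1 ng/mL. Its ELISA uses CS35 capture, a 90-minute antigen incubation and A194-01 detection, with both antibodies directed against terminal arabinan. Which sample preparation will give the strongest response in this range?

With only one class of epitope reporting, any concealment lowers the signal. Terminal arabinan takes the place of the hidden protein regions, and dilute LAM risks being scored as absent. The probable obstacle, however, is a set of attached esters, including succinate, and these can be removed chemically.

Mild base spares the sugar linkages and shifts saturation in this assay to roughly 8- to 10-fold lower concentration. The accompanying loss of anchor lipids hampers adsorption to plastic, but brings no net cost in the sandwich. Treat samples and standards alike with 0.25 N NaOH, beginning with two hours at 37 °C. Neutralize, desalt, check recovery, and establish the detection limit from the blank mean plus three standard deviations.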